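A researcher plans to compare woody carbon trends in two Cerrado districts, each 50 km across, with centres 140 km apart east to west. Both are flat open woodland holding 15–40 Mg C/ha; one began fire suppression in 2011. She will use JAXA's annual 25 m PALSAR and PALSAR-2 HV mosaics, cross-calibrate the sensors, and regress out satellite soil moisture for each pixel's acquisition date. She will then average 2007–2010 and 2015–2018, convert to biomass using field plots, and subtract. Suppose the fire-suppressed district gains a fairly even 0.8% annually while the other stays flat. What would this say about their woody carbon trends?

Start by converting the result into what the radar measured. The two averaging periods are centred eight years apart, so 0.8% annually amounts to about 6.6%, or 1 to 2.6 Mg C/ha. In open woodland, HV power rises less than proportionally with biomass. Taking an exponent of roughly 0.5 to 0.7 gives a change of only 0.15 to 0.2 dB. Any competing explanation needs to reach that size and differ between districts.

Saturation is a minor concern because these stands are mostly within the responsive range of L-band, and flat ground removes most terrain effects. Speckle is large in one pixel but negligible across four million per district. A uniform offset between the sensors would move both districts similarly and largely cancel in the comparison.

The assembly of the mosaics is harder to dismiss. They are built from roughly north–south strips about 70 km wide, acquired on different dates. Districts 140 km apart east to west fall in different strips, and each is covered by only one or two. Each strip carries its own calibration residual, canopy water status and recent rain, which can shift backscatter by a few tenths of a decibel. The soil moisture regression removes only part of this, and overall cross-calibration does not remove local offsets. The effective sample is therefore about four acquisitions per period, regardless of pixel count. If residual scatter is 0.2 dB per acquisition, the uncertainty in the difference between the districts' changes is also about 0.2 dB, as large as the signal. An even gain fits such an offset well, whereas regrowth would probably vary with starting cover and fire history.

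The result would therefore not establish that the carbon trends differ, although a real gain is ecologically plausible. That limitation is fairly certain, while an artefact remains only a possibility. Before attributing anything to suppression, she should compare each district with similar woodland of unchanged management along the same strips, imaged on the same dates.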